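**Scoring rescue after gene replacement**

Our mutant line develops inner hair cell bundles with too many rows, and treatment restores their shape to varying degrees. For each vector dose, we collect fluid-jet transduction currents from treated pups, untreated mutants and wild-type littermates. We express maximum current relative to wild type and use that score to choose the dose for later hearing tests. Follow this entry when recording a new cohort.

The score depends on recruiting current comparably in every group. Misshapen bundles can respond incompletely to gentle sinusoids and split under strong ones, so a dose that merely makes bundles easier to move could appear to add current. Steps 3 and 4 matter most.

1. **Load two matching bursts with an excitatory step between them.** The first provides each cell's own reference. Our provisional settings are five cycles at 50 Hz, a 100 ms step, and several seconds of recovery between sweeps.
2. **Settle the timing on practice cells.** Try the second burst both during the offset and immediately afterward, then use one arrangement throughout so that groups remain comparable.
3. **Cap the sinusoid.** Increase it under visual observation until the current plateaus, remaining below drives that separated rows in practice. Chasing saturation can destroy the current you need.
4. **Bring in the offset at that fixed amplitude.** Push toward the tallest row at roughly one quarter of peak drive, then edge upward until the second response stops rising, with the bundle still cohesive. This can reach channels that the sinusoid misses.
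5. **Log the mean peak-to-peak currents, I1 and I2, and R = I2/I1.** R above one flags missed current. R near one with flat peaks supports saturation, whereas R below one warns of adaptation, rundown or injury.
6. **Run the controls.** Omit the step to see whether repetition alone changes the response. If you hold the offset, verify channel closure on negative half-cycles, since incomplete closure shrinks I2.
7. **Retest with a weak stimulus.** Drop everything recorded after splitting or lasting current loss, because damage lowers the score.
8. **Score the largest reproducible current.** Show R beside each group and mark unsaturated values as lower bounds, which cannot reliably rank doses.

The supporting evidence is narrow, covering immature cells of a single mutant, so let our own ratios establish how much this matters. Added current does not identify the contributing rows or guarantee full recruitment.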